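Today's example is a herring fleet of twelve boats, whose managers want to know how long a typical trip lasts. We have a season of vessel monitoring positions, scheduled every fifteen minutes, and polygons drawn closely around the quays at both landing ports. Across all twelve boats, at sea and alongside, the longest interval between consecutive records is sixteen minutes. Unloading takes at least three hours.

Before we cut these tracks, recall when polygons mislead us. If a unit goes quiet across a port call, two trips merge, and we must infer the stop from distance, speed and gap length. But look at our longest interval, sixteen minutes. A three-hour unloading cannot hide in that, so every landing leaves records at the quay. We therefore use the ordinary rule. Start each trip when the boat leaves a polygon, end it when the boat next enters one, and subtract the times. The polygons hug the quays, so travel inside them is negligible.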